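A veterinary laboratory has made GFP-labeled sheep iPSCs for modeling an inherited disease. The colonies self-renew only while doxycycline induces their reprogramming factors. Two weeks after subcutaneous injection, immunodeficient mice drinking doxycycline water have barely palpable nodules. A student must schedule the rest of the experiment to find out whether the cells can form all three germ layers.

**Should she now allow a month without doxycycline for differentiation?**

No. Engrafted cells can remain transgene-dependent, and tumors may halve in diameter within a week, risking a false negative.

**What schedule should she follow?**

She should continue dosing until tumors approach 10 mm, perhaps seven weeks, within humane limits. She should harvest seven days after withdrawal, sooner if diameter halves or reaches 5 mm.

**Can one week suffice?**

Yes, all three germ-layer markers can already be detectable in donor cells. These timings rest on thin pig evidence, so she should measure shrinkage daily.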